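Can a tag decide whether part of a protein looks dispensable? A mutant kinase can be active when fused to the purification tag MBP and nearly dead when fused to another, GST, although the normal enzyme works with both. Possibly one tag props up the mutant, or the other aggravates its defect.

Likewise, a light-driven ion pump can fall silent in frog egg cells when a fluorescent protein is joined directly to its tail, possibly through obstruction or poor surface delivery. In both cases, a property of the fusion passes for a property of the protein.

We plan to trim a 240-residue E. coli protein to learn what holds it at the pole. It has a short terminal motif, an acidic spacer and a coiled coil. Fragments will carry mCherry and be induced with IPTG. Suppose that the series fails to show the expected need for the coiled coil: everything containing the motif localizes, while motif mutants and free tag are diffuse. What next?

The whole series shares one attachment, so any contact it supplies is present throughout. The truncation corresponds to the kinase mutation, and mCherry to a tag that may cover the damage. Whereas the pump's tag takes function away, mCherry apparently pairs weakly and can substitute for a dimerization domain, with both controls looking perfect. We could wrongly write off the coiled coil, and a spacer would not test this.

1. Put the shortest fragment on monomeric superfolder GFP, confirming lysine or arginine at position 206.
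2. Build matched dimerizing fusions, one with alanine at 206 and one with N149Y.
3. Include each free tag, and the full-length protein with the monomeric tag.
4. At similar protein levels, score about 100 cells in each of three cultures.
5. If the fragment needs a dimerizing tag, record it as sufficient when dimerized.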